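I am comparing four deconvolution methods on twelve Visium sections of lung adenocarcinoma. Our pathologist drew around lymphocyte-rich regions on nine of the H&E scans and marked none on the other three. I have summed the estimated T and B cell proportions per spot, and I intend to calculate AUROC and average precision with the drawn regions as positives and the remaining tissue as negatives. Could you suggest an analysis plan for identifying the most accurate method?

The most important job is auditing your negatives. Drawn regions can leave out entire dense infiltrates, even when the target is only "lymphocyte-rich" tissue. A method that finds one may then score below a method that misses it.

1. Regard all unmarked spots as unverified, including those on the three blank sections.
2. Plot expression-only estimates next to an H&E lymphocyte classifier's output, averaged within each spot by pixel overlap. Suspect any unmarked area where both are high.
3. For each method and section, collect unmarked spots above Q3 + 1.5 × IQR, where Q3 is the upper quartile of the estimates and IQR is their interquartile range. Merge all four methods' candidates to keep the review fair.
4. Add an equal number of randomly chosen other spots, along with spots from the drawn regions.
5. Give a second pathologist shuffled, spot-sized crops, hiding group and predictions. Ask for low, middle or high infiltration. About a hundred crops is a reasonable start for a large suspect area.
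6. Code the grades 1 to 3 and run a one-sided rank-sum test of candidates against random spots. Higher grades that resemble the annotated spots indicate omissions, though a nonsignificant difference from annotated spots does not establish equivalence. Grades resembling random spots suggest true false positives, perhaps from transcripts diffusing out of nearby infiltrates.
7. Having fixed the positive grade beforehand, score the original labels, labels corrected only at reviewed spots, and labels with disputed spots excluded. Report the comparison as unresolved if the order changes.

If no second reader is available, flag suspect sections and report the exclusion analysis. Never relabel from predictions alone.

Evidence on how often omissions occur is thin, so let your own review guide you. It will not target infiltrates that all four methods miss. If any method uses the H&E, it may share the reader's mistakes, so confirm with CD3 and CD20 staining.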